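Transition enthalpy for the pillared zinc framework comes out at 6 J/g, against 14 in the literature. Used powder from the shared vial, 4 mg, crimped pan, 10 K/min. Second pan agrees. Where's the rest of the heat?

My best bet is that much of the powder no longer transforms. Many pillared zinc frameworks take up water and degrade in a repeatedly opened vial, so you weigh material that contributes no heat. Two pans from that vial would agree either way.

Run powder diffraction and TGA, ideally alongside a fresh batch. Extra reflections or lost crystallinity suggest a changed or degraded framework, and fresh material is the surest fix. An intact pattern with early mass loss suggests guests, which add weight and can suppress the transition. In that case, reactivate by the published method, typically vacuum at 100 to 120 °C overnight, and load a hermetic pan under dry gas, since an ordinary crimp isn't airtight. Check the paper's sample state first, though. If it was solvated, your powder may have lost the guests it needs and should be resolvated.

If fresh material also gives 6 J/g, check that you are comparing the same cycle, mass basis and integration limits, and cooling far enough to reset the transition fully. Then consider crystal size, because small or ground crystallites often switch incompletely.

Your mass and scan rate are reasonable, and a quick indium run, which should give about 28.6 J/g, will clear the instrument. Split the next batch into small vials so everyone opens their own.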